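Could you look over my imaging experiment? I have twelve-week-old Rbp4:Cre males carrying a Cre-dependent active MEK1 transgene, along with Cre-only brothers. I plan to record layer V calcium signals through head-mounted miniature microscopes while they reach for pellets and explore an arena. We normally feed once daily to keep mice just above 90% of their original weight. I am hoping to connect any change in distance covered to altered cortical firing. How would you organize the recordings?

A quick conclusion that less walking means faulty layer V neurons could mistake systemic illness for a circuit defect. Your driver recombines in liver too, and active MEK1 enlarges it. Describe reduced distance as possibly systemic until you can reproduce it with brain-restricted activation.

Above all, drop the once-daily feeding, which can sicken or kill these mutants. Let both groups eat freely except for 2-4 hours before one daily 5-minute reaching recording, piloting two hours first. Monitor body condition every day, and end fasting and involve your veterinarian if it declines.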